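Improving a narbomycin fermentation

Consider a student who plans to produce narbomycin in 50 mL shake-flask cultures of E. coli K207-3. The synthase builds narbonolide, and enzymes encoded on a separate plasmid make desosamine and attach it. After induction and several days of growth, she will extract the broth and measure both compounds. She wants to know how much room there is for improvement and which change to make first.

Room for improvement is judged against a strain that makes only the aglycone. The fraction glycosylated is a poor guide, because the desosamine pathway can shrink molar output to roughly a thirtieth while every detectable product molecule carries its sugar. The reason for this decline has not been established.

The student should therefore grow an empty-vector control under the same selection. Using individual standards, and checking extraction recovery and cell density, she calculates for each culture:

Total output = moles of narbomycin per litre + moles of narbonolide per litre.

Two negligible totals call for synthase repair. Two similar, substantial totals call for synthase improvement if conversion is complete, or better sugar supply and transfer if it is not.

A large deficit in the sugar strain calls for inactivating rmlC, wecD, wecE, vioA and vioB. These host genes serve pathways that share desosamine's TDP-sugar precursor, and their removal multiplies titre more than tenfold, reaching about a third of control output. Reducing operon copy number, by contrast, lowers titre. Faced with such a deficit, she should make the deletions first and retain them if narbomycin titre surpasses the parent's.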